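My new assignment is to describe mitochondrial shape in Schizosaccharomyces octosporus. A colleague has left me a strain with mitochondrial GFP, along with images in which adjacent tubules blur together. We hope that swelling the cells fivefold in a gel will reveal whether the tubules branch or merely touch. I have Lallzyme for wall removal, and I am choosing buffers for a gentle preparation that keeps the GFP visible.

A rushed preparation could pass off uneven swelling as mitochondrial shape, especially if I added PMSF to protect GFP. Lallzyme's protease impurity appears to help loosen cells when proteinase K is held to a measured 3 U/ml, so I must let it work. My protection will come from using no detergent before wall removal and including 0.05% fresh glutathione at gelation. Support for this is slim and comes from pombe, so I will confirm that cells and nuclei both widen about fivefold before tracing any branches.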